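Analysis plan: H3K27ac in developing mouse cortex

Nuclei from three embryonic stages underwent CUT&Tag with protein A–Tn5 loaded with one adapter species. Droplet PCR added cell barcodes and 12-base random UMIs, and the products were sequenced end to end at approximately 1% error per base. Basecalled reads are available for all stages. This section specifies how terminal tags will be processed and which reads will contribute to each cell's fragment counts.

We will retain reads whose two UMIs agree and use the copies for mutual error correction. Such reads should form the majority of those barcoded at both ends. The likely explanation is that a strand's complementary adapters pair, allowing its 3′ end to extend across its own tag. A filter based on the chance probability of 4^(−12) would therefore condemn ordinary products, perhaps half of all usable reads.

After reverse-complementing one tag, we will resolve each read's cell barcodes against each other and withhold incompatible pairs as possible chimeras. We will then tabulate UMI edit distances, anticipating a tall peak at zero and a low one near 7–8. Because only 0.99^24, about 79%, of true copies will be read identically, the matching threshold will lie between the peaks and admit few pairs shuffled within cells. Unmatched and single-barcode reads will remain, without mutual UMI correction.

Deduplication will use cell barcode and insertion coordinates, as repriming may add UMIs to a fragment. We will verify that matched reads have diverse UMIs and a single alignment. The mechanism is inferred and proportions may vary, so class fractions will be reported for each library.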